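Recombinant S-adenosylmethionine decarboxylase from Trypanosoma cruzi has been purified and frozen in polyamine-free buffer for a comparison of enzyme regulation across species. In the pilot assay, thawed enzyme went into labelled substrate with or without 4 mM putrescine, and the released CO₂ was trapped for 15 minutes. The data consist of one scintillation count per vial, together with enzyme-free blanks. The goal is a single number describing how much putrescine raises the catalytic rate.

Preincubate the enzyme with and without putrescine for about two hours at 37°C, and only then add substrate. The related T. brucei enzyme reportedly reaches full stimulation after this treatment with no change in basal activity. That evidence is limited and comes from another species, so check the timing on your preparation.

The reason follows from what a count represents.

1. Suppose activation is exponential. After time t with putrescine, the rate is v(t) = v∞ − (v∞ − v₀)exp(−kt), where v₀ is the starting rate and v∞ is the plateau. Abundant putrescine does not guarantee a large k, because a slow step within the protein could set the pace.
2. A trap collects everything released during an assay of length T. The count therefore reflects the average rate and hides any acceleration.
3. Averaging from the end of a preincubation of length p to p + T gives the fraction of the full increase captured: F = 1 − exp(−kp)[1 − exp(−kT)]/(kT).
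4. For a purely illustrative half-time of 30 minutes, a 15-minute assay gives F of about 0.15 when p is zero. Even its final slope falls well short. With p at two hours, F is about 0.95.

In practice, divide substrate-free enzyme between capped tubes containing either 4 mM putrescine or buffer, and warm both for the same period. Start with a little prewarmed labelled substrate, keeping putrescine constant. Seal at once with the trap fitted, quench with acid within the linear range, and divide the blank-corrected stimulated rate by the control rate.

To check the wait, run short assays after 0, 30, 60, 120 and 180 minutes. If the rise looks exponential, fit k and allow 3/k for 95% of the increase. Drop the wait if activation is immediate, and shorten it if the control decays, since a falling denominator inflates the ratio.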